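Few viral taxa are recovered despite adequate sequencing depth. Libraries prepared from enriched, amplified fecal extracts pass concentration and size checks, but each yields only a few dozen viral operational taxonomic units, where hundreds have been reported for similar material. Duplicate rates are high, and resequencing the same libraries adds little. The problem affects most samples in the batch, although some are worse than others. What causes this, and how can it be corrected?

The likeliest cause is low library complexity: too few viral molecules entered amplification, so the same ones were copied repeatedly. Concentration and size checks cannot detect this, and deeper sequencing cannot repair it.

The main contributors, in order, are these:

1. Too little template survived enrichment. Measure extracts before amplification and follow a spiked phage through each step by qPCR. Start with more stool (0.5 to 1 g), homogenise thoroughly, use 0.45 µm filters, and inactivate nucleases fully before lysis.
2. Amplification skewed the community. Dominance by small circular genomes such as Microviridae suggests this, classically after multiple displacement amplification. They can dominate just as much after tagged random reverse transcription followed directly by PCR (SISPA), possibly because single-stranded DNA is primed more readily, so switching may not help. This varies between labs, so check by comparing a dominant microvirus with a double-stranded phage by qPCR before and after amplification. Shorten the amplification or, preferably, use a low-input kit that accepts single-stranded DNA without preamplification.
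3. Library PCR was excessive. Suspect this if duplicates are high even on low-coverage contigs. Increase the input and set the cycle number by qPCR.

The quickest check is to plot taxon count and duplication against preamplification yield. If the weakest extracts perform worst, return to stored stool. If yields were adequate, remake libraries from the unamplified extracts. Trial either fix on a few samples with a blank and a mock community.

If no material remains, map reads to a pooled assembly and a gut virus catalogue to recover additional detections, and report richness as a minimum. Match contig length and coverage thresholds before comparing with published counts.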